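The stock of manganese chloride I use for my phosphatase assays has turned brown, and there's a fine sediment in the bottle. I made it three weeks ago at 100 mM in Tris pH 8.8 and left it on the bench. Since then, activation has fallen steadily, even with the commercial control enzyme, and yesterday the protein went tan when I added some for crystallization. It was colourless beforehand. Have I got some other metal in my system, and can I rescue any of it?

You almost certainly have no foreign metal. At pH 8.8, air oxidizes manganese(II) to brown, insoluble manganese(III) and (IV) oxides. That depletes the soluble manganese, explaining the falling activation, and the particles would tint your protein and may oxidize it.

1. Discard the stock as metal waste. Filtering would leave an unknown concentration that keeps oxidizing.
2. Make fresh 100 mM or 1 M MnCl2 in plain water, filter it and freeze aliquots. It should be colourless to pale pink.
3. Add manganese to alkaline assays just before starting. Restored activation of the control enzyme confirms the diagnosis. If it stays low, replace the buffer and substrate, then try another bottle of the salt.
4. To rescue the protein, spin it cold at about 16,000 g for ten minutes, then gel filter into metal-free buffer at pH 7 to 7.5. If colour persists, try 1 to 2 mM ascorbate with 1 mM EDTA briefly on a small portion, desalt, and add fresh manganese.
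5. Compare its specific activity with untreated protein. If that and the gel filtration profile match, it's worth setting trays, though I'd use untouched protein for anything crucial.

Repeat the assays that used the ageing stock, and keep manganese crystallization trials at about pH 7.5 or below where possible, because drops can brown the same way.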